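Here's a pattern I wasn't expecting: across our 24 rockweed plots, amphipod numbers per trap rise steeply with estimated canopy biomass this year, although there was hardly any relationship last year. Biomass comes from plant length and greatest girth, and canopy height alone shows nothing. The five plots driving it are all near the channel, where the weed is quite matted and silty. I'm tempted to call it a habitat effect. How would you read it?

I'd suspect the biomass estimate first. Silt and tangled epiphytes or small mussels thicken a bundle, so your equation counts them as rockweed, and that same material feeds and shelters amphipods. With height showing nothing, the relationship probably comes through girth, the measurement that matting inflates.

The channel could also raise catches independently, through flow, detritus or longer trap immersion. A true biomass effect remains possible, since bushier plants needn't be taller, but five neighbouring plots may amount to one patch.

Start by comparing those plots with last year. A jump in girth without more length or shoots points to fouling. Look for mussel threads binding the shoots, but don't pull them apart, as that breaks the plants you're following. Then refit without the five, and separately with channel distance and shore height included.

To settle it, take three to five plants beside each channel plot and a similar number from clean areas. Measure length and girth as found, wash each over a 0.5 mm sieve, picking off any mussels, then remeasure and weigh the weed and the washings separately. Bag the plants before cutting so you can count the amphipods too.

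If the equation overpredicts clean mass near the channel, correct the estimates and rerun the analysis. If amphipods follow the trapped material, you may well have a habitat effect, driven by matting. I'd credit rockweed biomass only if clean mass still predicts numbers after allowing for location.

If mussels are responsible, switch all plots to length and girth 2 to 3 cm above the holdfast, recalibrated on cleaned plants. The fit is weaker, but you can repeat the measurement each year without disturbing the matted canopy.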